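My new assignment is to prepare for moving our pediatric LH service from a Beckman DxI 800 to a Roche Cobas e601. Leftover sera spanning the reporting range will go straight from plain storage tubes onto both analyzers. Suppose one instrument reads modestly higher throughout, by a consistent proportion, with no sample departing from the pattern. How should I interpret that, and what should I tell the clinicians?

I should treat the difference as ordinary method bias and complete a standard method comparison. LH assays use different antibodies and calibration, so a modest, steady offset is expected and does not itself indicate interference.

The case that would worry me involves children's sera pretreated in Scantibodies blocking tubes. Some of those read falsely high on the DxI, even by tenfold or more, while staying nearly level on the e601. My sera go directly from plain tubes to the instruments, and the supposed pattern has no stray samples. There is no blocker effect to investigate.

These are the steps I need.

1. I'll confirm that quality control is acceptable on both analyzers and that the sera cover the low concentrations important in early puberty.
2. I'll measure each pair close together in time and spread the work across several days, so that storage or one unusual run does not masquerade as bias.
3. I'll plot one method against the other, then plot percentage differences against the pair means. This lets me see each serum and verify that the pattern holds at the bottom of the range.
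4. I'll fit a Passing–Bablok or weighted Deming regression, since both instruments have measurement error, and obtain confidence intervals for the slope and intercept.
5. With the DxI as the horizontal axis, I'll calculate the bias at each clinical decision level as intercept + (slope − 1) × level. I'll compare that with the allowable difference agreed beforehand.
6. I'll verify age-appropriate reference intervals and decision limits for the e601, and arrange a new baseline for children under serial monitoring.

The clinicians need the changeover date and the direction and size of the shift, so that they do not mistake it for pubertal progression or a treatment response. I'll document the offset as method bias and proceed with e601-specific limits.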